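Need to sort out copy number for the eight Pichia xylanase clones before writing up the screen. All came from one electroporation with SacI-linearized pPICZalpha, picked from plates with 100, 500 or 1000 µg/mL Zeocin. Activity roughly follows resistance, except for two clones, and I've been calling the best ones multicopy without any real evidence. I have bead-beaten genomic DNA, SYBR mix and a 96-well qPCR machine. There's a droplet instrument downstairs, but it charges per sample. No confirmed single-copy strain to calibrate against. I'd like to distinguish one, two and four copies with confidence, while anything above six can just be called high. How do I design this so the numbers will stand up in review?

I'd run SYBR qPCR on all eight and pay for droplet PCR on two or three to establish a calibrator. Get a quote first, because running all eight by droplet may cost less than validating the qPCR.

1. Target the xylanase gene, with ARG4 and ACT1 as single-copy references. Use amplicons of 80 to 150 bp. Add an AOX1 promoter assay that avoids the SacI site: the parent has one copy, so it provides a free calibrator, and clones should read cassette number plus one.
2. Treat the DNA with RNase, clean it up and quantify it by fluorescence. Use about 1 ng per well, checking a tenfold dilution for inhibition.
3. Validate each assay with a five-point dilution series. Aim for 90 to 110% efficiency, R² above 0.99 and one melt peak.
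4. Test DNA from three separate cultures of each restreaked clone in technical triplicate. Put the calibrator, parent and no-template controls on every plate. Each doubling is only one cycle, so keep replicate standard deviations below 0.2 cycles.
5. Send the lowest clone, probably from the 100 µg/mL plate, and one near four copies for droplet PCR. Digest first with an enzyme that cuts within the vector but outside the amplicons, because linked tandem copies share a droplet and undercount. Bead beating won't reliably separate them.
6. Calculate efficiency-corrected ratios against the confirmed calibrator, using the geometric mean of both references. Report unrounded estimates with 95% confidence intervals from the independent preparations, following MIQE. Assign one, two or four only when the interval excludes the other classes, and call anything above six high. Three versus four may need droplets.

Include your two exceptions in the droplet run if you can. Zeocin resistance is only a rough guide to dosage, and extra copies can overload secretion, so they may be real biology. Plot activity per unit biomass against copy number, and describe clones by their selection concentration until the numbers are in.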